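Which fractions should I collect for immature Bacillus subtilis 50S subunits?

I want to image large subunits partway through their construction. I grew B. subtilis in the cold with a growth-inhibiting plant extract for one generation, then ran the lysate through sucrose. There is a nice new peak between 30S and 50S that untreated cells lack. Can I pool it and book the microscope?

A gradient sorts particles by sedimentation alone, so unfinished and damaged subunits can share a position. Even vancomycin, which targets the wall, can yield a roughly 40S particle in E. coli after one doubling at 15°C, perhaps through lysis. Evidence is thin and may not transfer to Bacillus, so run a cell-wall inhibitor yourself. Before booking, add labeled uridine with your extract and see whether the peak forms within minutes. Check by mass spectrometry that it carries assembly factors. Then wash out the extract, add excess unlabeled uridine, and confirm that the label moves into mature ribosomes.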